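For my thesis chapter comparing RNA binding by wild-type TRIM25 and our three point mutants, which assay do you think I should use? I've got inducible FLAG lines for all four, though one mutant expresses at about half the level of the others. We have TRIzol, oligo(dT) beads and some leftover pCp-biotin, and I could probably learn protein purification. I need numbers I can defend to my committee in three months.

I'd use UV crosslinking, FLAG IP and pCp-biotin labeling, reporting RNA signal per unit of recovered TRIM25. It measures direct contact in cells, uses your existing lines and fits comfortably into three months.

1. Titrate the inducer so that all four lines match the weak mutant. Normalization helps, but TRIM25 oligomerizes, so binding may not scale with expression.
2. Use one 10 cm dish per sample and crosslink at 254 nm, starting around 300 mJ/cm². Include no-UV and uninduced controls.
3. Digest with RNase I at equal lysate concentrations, choosing a dose that gives a compact band. Immunoprecipitate and wash with 1 M salt.
4. Dephosphorylate the RNA ends with PNK, since RNase I leaves phosphates that block ligation. Ligate pCp-biotin with T4 RNA ligase 1 overnight at 16 degrees. Test your leftover stock on wild type first.
5. Run a Bis-Tris gel, transfer to nitrocellulose, and detect streptavidin and FLAG in separate fluorescent channels. Include a twofold wild-type dilution series to show that both signals are linear.
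6. Run four independent experiments, each with all four lines on one gel. Analyze log RNA-to-FLAG ratios by ANOVA with experiment as a block, followed by Dunnett's test, and report fold changes with confidence intervals.

Check whether your lines retain endogenous TRIM25, which can dimerize with the mutants and mask a defect. If so, deplete it with an siRNA against a UTR your constructs lack.

For independent support, use your TRIzol for OOPS, blotting for FLAG released from the washed interphase by RNase, relative to input. It is also the best fallback if labeling fails. Oligo(dT) capture is preferable only if your question is specifically about polyadenylated RNA.

Purified protein with fluorescence anisotropy is the right choice if you need to claim altered affinity, since crosslinking also reflects localization and contact chemistry, particularly if you mutated aromatic residues. Learning to purify four variants could consume all three months, though.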